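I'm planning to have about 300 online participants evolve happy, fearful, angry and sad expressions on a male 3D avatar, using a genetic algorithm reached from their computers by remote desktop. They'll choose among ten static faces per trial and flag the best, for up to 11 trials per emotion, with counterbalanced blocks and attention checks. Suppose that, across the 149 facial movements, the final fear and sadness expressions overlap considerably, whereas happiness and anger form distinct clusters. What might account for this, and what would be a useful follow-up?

Describing expressions as combinations of facial movements works best for strong, posed displays in which each emotion has distinctive features. Happiness has raised lip corners and cheeks, and anger has lowered brows with tightened lids or lips. Fear and sadness, however, share raised inner brows drawn together, and both can pull the mouth downward or sideways. Some overlap is therefore expected even if your method works perfectly.

Your version also relies on a still image carrying the distinguishing information. In life, fear tends to arrive quickly and sadness more slowly, often with lowered gaze and head. Losing those cues could increase the overlap, although widened eyes and an open mouth remain available in static faces. Remote desktop compression would have to obscure those fairly large features to create the pattern, which is unlikely once a still image has settled.

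The other assumption is that a short search and distances across 149 controls capture what people see. Eleven trials may find the shared brow shape before refining the eyes and mouth, while visually unimportant controls add scatter. That could exaggerate the overlap, so it is worth checking whether fear and sadness were still separating in the last few trials. Distinct happiness and anger clusters show that the procedure can recover differences, although those may be easier to find.

The likeliest explanation is that people's static representations of fear and sadness share facial actions, especially around the brows, and vary enough for their ranges to overlap. I would ask new participants to label the evolved faces, predicting more fear–sadness confusion in the overlapping region. If they distinguish those faces easily, your distance measure is underweighting a few diagnostic movements. If they confuse them, swap the eye and mouth components and add animated versions to see what restores the distinction. A second avatar would test whether the result extends beyond this face.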